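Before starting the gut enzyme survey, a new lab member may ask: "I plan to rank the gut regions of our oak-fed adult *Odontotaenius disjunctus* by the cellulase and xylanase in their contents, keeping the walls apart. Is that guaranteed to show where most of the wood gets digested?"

No. It ranks luminal enzyme capacity, while digestion also depends on how long wood stays in each region. It is still the comparison to use.

1. Slit each segment, including the midgut's peritrophic membrane. Whole midguts rank first, but roughly 80% of their activity stays with the wall.
2. Extract both fluid and wood, because particles hold about half the anterior hindgut's luminal activity.
3. Assay and report walls separately, since their contribution to wood digestion remains open.
4. Rank by contents per gram of beetle, summing the hindgut compartments, which together overtake the midgut.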